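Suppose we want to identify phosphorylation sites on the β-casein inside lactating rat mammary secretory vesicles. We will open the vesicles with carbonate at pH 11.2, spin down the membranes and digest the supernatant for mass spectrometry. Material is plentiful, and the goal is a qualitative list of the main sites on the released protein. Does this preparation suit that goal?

Use carbonate as planned. If the vesicles contain an amount T of β-casein and a fraction r remains with the membranes, the supernatant receives T(1 − r). Carbonate releases most β-casein from these organelles, so r is small and recovery approaches T. The remainder, rT, misleads when someone interprets it as membrane-bound, which is when a pH 7.4 saponin extraction is called for. Here only released protein is analysed, and identifying its sites does not require complete recovery. Collect the supernatant, neutralise it and proceed to digestion.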